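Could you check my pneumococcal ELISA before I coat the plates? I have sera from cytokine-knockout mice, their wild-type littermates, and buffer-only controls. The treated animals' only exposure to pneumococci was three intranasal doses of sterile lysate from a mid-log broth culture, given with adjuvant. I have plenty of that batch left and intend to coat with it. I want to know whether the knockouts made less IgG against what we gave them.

Go ahead with that batch. Broth lysate can mislead when the antibodies come from live carriage, because pneumococci in the nose grow as aggregates and biofilms with a different mix of proteins. In that setting, you would add a biofilm lysate coating before believing a null result. Your mice received sterile material, so no pneumococci grew in their noses. The coating you propose is the very preparation they responded to, and there is no mismatch to correct.

Measure its protein by BCA and coat at 2 µg/mL in PBS overnight at 4°C, keeping any residual detergent low. Block the plates, add serial dilutions of each serum, and detect with anti-mouse IgG. Put both genotypes on every plate, along with blanks, buffer-only control sera, and a common positive pool.

Subtract background and compare titers calculated by the same rule, treating each mouse as one observation. If the controls behave and the genotypes look similar, report that result with its confidence interval.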